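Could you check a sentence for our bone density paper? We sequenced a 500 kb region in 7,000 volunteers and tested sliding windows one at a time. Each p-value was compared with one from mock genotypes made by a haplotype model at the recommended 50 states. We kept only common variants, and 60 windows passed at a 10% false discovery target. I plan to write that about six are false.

Six may be too few. Hidden Markov model knockoffs scored by marginal p-values can exceed the target even for common variants, probably by underreproducing linkage. Rerun with sequential knockoffs: regress each variant on correlated neighbors outside its tight cluster and their existing knockoffs, then add permuted residuals to the fit. Validate generator and score together by simulating hundreds of traits with known causal variants on your genotypes. Average the false fraction of selected windows, counting empty selections as zero. Quote 10% of your count only if that average meets the target.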